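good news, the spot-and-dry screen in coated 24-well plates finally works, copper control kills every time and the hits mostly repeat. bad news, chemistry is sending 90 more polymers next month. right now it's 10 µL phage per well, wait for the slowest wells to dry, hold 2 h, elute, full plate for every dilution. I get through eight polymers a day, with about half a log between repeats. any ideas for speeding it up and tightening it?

Replace the full plates with spot titers. Dilute by multichannel in a 96-well plate and spot 5 µL in triplicate on square lawns, saving full plates for confirming hits. Thirty polymers a day is a reasonable target.

Your scatter probably comes from uneven drying, since early wells get longer dry exposure. Try the same PFU in 2 µL, centered, at fixed humidity, and time from inoculation. Elute in the same order with a fixed volume and shaking time.

Run triplicate wells, six polymers per plate plus uncoated and copper controls, and calculate reductions within each plate. Rerun eight known polymers first to check that the ranking holds.

Even small drops spread further on wettable polymers, and fewer PFU per wetted area may itself shorten survival. To check for this, retest hits and uncoated controls with the same inoculum covering equal marked areas.

If scatter persists, spread the inoculum under a coverslip and keep it humid. That measures wet contact killing, so confirm those hits dry.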